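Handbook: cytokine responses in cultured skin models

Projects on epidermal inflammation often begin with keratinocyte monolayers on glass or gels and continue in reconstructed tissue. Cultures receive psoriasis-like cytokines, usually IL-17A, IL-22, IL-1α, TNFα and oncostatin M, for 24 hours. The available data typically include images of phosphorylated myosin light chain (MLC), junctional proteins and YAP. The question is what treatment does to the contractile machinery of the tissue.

1. Stain untreated tissue for phospho-Ser19 and phospho-Thr18/Ser19 MLC to learn which structures carry each signal. The former is mainly basal and cytoplasmic, while the latter traces suprabasal borders.
2. Anticipate weaker staining and interrupted borders after treatment. Borrowing the monolayer increase gives the wrong sign, even when gel stiffness matches tissue. Weakened junctions and impaired differentiation are plausible but unproven causes.
3. Express background-subtracted mean intensity relative to each model's own control. Then inspect layers and border continuity, which averages conceal.
4. Follow E-cadherin, β-catenin and keratin 10 proteins through 48 hours, because junctional transcripts may stay unchanged.
5. Quantify YAP as nuclear over adjacent cytoplasmic intensity after removing background. Nuclear entry and junction disruption are shared by both models, so neither demonstrates greater MLC phosphorylation.
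6. Verify IL-36γ or IL-8 induction and increased phospho-MLC in companion monolayers, so that dim tissue is not mistaken for failed stimulation.
7. Pilot each new line, stimulus or time point. The evidence is chiefly immunostaining in one immortalized line, which neither measures force nor extends to simple epithelia or endothelium.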